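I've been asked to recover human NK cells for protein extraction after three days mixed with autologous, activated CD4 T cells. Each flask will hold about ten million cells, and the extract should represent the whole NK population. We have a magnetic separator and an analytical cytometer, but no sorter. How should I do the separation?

Whatever I choose will judge each cell by a piece of its surface, after days spent pressed against another cell type. A piece can persist without the cell that made it, and still be taken for that cell. Hearing researchers meet this when cisplatin removes a sensory cell's body but leaves its bundle standing, so that bundle counts include cells that are gone.

My magnet could similarly take CD3 as proof of a T cell. If I depleted on it, NK cells bearing a little might stay on the column. The extract would look pure, while probably lacking some of the cells that had received help.

NK cells do acquire CD3 in these cultures, sometimes about 40% of them, and strict cytometry gates lose them. Whether they carry enough to be caught magnetically needs testing. I'll label NK cells with CFSE before mixing, disperse conjugates with EDTA and pipetting, and split a pilot between CD3 depletion and positive selection for NKp46. CD56 alone would admit some activated T cells. Then I'll count dye-positive cells in every input, retained and unbound fraction. I'll adopt a method only if it recovers the CD3-dim NK cells along with the rest, aiming for at least 95% purity judged by dye.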